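When a drug stops cells clearing damaged mitochondria, what has been shown? With the calcium chelator BAPTA-AM, less than I thought. The usual dose also halts the general degradation machinery, so a specific need for calcium looks larger than it is. An endpoint fed by two drug-sensitive processes cannot tell me which one moved.

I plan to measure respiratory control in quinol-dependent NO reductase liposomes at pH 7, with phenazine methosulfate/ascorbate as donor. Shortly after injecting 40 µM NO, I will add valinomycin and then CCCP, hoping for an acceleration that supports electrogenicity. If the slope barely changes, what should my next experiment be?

My slope also depends on two things that a drug might alter: the opposing gradient and the catalytic machinery. Valinomycin can impair the latter, much as BAPTA-AM impairs degradation. Here, though, the side effect would subtract from the intended one. A loss of about 30% could flatten a modest acceleration, even after CCCP, and persuade me that no charge moves.

My next experiment should therefore use detergent-solubilised enzyme, taking gradients out of the question. I will compare solvent with each ionophore and their combination, then return to fresh liposomes with only a protonophore that proves harmless, probably 10 µM CCCP. Excess NO can itself mask stimulation by inhibiting uncoupled turnover, so I will let separate coupled and uncoupled traces run out and compare them at the same point within 5–10 µM NO.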